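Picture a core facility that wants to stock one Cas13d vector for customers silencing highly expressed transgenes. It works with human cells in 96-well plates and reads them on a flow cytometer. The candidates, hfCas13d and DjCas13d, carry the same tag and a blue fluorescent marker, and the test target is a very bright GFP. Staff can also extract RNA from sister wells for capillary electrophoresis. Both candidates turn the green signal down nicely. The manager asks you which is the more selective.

Your answer is in the blue channel. No guide recognizes that message, so when blue falls only with the GFP guide, you are seeing the consequences of collateral cleavage. A cytometer can measure that just as a microscope can.

Set the plate up fairly. Use one backbone and the same spacers, and give each ortholog its proper direct repeat. Give each enzyme three or four wells with the GFP guide and as many with a non-targeting guide. Read them at 48 hours with constant detector settings. Avoid gating on blue-positive cells, since you would throw away the very cells that dimmed.

Now subtract the autofluorescence of untransfected cells from each well's mean. For each enzyme, divide targeting blue by non-targeting blue. Confirm that green has dropped comparably, and pick the ratio closest to unity. Run a two-way ANOVA, with wells as replicates, and look at the enzyme-by-guide interaction.

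Some of you will want to insist that the winner also have intact ribosomal RNA. It sounds cautious, doesn't it? But that rule can hand you the dirtier enzyme. DjCas13d can throw hundreds of genes off balance with its ribosomal peaks untouched. The usually more selective hfCas13d sometimes clips rRNA, possibly a preference inherited from CasRx. So electrophoresis gets no veto. Nor should you score disappearance of the nuclease itself, which tracks transcriptome damage poorly.

A blot does have one job, which is to compare expression in non-targeting wells. If your loser makes less protein, the verdict stands. If it does not, dilute its plasmid with filler DNA and try again.

Finally, this approach has only a small evidence base, in transfected cells with overexpressed targets. Promise nothing about viral vectors or rare transcripts. When the ratios tie or the stakes are high, do triplicate RNA-seq against each enzyme's own control. Count changes in both directions of at least 1.4-fold, with adjusted p under 0.1. That captures direct cutting and the cell's reaction together.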